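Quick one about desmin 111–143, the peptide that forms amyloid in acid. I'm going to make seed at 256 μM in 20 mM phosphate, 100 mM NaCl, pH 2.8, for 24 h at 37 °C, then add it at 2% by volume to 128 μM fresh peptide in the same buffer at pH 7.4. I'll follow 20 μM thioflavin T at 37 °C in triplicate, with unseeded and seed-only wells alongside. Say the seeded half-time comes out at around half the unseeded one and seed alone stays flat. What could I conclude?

Since acid promotes aggregation of this peptide, the first thing I'd size up is the buffer that comes in with the seed. A 2% addition brings 0.4 mM acidic phosphate into about 20 mM phosphate at pH 7.4, where it buffers well. That lowers the pH by roughly 0.05 units, which is far too little to plausibly halve the half-time, and the salt is unchanged.

The seed also adds about 5 μM peptide, or 4% of the fresh amount. Even if it all dissolved, that extra monomer would shorten the half-time by only several percent with a typical concentration dependence. The flat seed-only wells show that the rising signal isn't coming from the seed by itself.

So, provided the difference is well outside the scatter of your triplicates, you can conclude that aggregates formed at pH 2.8 seed amyloid formation by fresh desmin 111–143 at pH 7.4. Enough of them survive neutralization to bypass part of the slow nucleation step, giving about a twofold acceleration at 4% seed.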